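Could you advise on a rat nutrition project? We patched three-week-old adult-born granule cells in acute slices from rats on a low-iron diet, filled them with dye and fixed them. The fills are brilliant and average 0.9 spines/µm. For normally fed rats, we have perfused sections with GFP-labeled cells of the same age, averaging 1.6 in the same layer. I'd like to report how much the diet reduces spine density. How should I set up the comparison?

Your low counts come from young neurons that were sliced and patched alive, whereas your controls were fixed in place. Such handling can lower density by nearly half despite brilliant fills, which could explain your entire gap. Spine gains in sliced CA1 offer no reassurance for these cells.

Fill cells from normally fed rats with identical timing and fixation, or perfuse both diet groups. Report the low-iron-to-control ratio within one preparation. The evidence is limited and comes from mice, so measure your own factor by dividing filled by perfused control density.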